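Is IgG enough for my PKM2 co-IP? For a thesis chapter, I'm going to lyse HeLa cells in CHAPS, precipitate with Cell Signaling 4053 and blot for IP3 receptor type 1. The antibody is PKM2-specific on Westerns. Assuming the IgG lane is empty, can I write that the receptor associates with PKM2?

That antibody pulls down PKM1 and IP3 receptors from HeLa CHAPS lysate even when PKM2 is absent, despite its clean Westerns. An empty IgG lane won't warn you.

Do antibody and IgG pulldowns in parallel from wild-type and PKM2-knockout cells. Probe inputs and eluates for PKM2, the receptor and PKM1, even if input PKM1 is undetectable. Receptor remaining above IgG in the knockout means you can't say which isoform is responsible. Write "PKM2" only if the knockout loses the receptor from its pulldown while keeping it in its input.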